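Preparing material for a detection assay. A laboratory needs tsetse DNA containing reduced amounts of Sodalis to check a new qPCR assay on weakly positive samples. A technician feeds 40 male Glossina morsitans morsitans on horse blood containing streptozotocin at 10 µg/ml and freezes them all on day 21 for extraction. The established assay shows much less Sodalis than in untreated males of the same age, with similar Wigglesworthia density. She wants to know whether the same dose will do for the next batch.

The dose will do. Streptozotocin at 2.5–20 µg/ml becomes a problem when treated females must breed, because their ovaries atrophy and deposition ends after the first cycle despite normal Wigglesworthia density. Founding a line therefore calls for continuous feeding at 0.5 µg/ml. These flies, however, are males frozen for DNA, so neither offspring nor physiological measurements are required of them. Choosing the dose by its effect on Sodalis is appropriate. Treat the next batch at 10 µg/ml, and confirm the reduction against untreated males as before.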